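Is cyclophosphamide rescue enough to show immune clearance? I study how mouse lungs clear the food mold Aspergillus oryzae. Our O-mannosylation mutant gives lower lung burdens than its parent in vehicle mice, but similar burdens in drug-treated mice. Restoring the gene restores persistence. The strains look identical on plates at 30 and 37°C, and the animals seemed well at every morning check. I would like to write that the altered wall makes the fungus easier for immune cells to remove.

Best answer: It is not enough, and the first thing to try is a slightly warmer incubator. Some wall mutants grow well at 37°C and hardly at all at 38°C. A mouse resting at about 36.5°C during your morning visit will be near 37.8°C after dark. Cyclophosphamide can reduce body temperature by around one degree even without infection, so it may be sparing your mutant from heat.

Begin with parent, mutant and restored strains at 30, 36, 37, 38 and 39°C. Use spore dilution spots and liquid growth measurements, as one may reveal more than the other. Put a calibrated probe in medium at central and outer positions and aim for ±0.2°C, since an incubator running a degree low could conceal the whole effect.

Divide the mutant's growth rate by the parent's at each setting, using at least three independent runs. If that ratio dips, repeat at half-degree intervals and check that the restored gene corrects it.

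Then measure core temperature in vehicle and treated mice through light and dark periods, starting before dosing and continuing to the end. Compare those readings with your growth ratios. If relative growth and viability are steady throughout that range, cooling is an unlikely explanation. If the mutant does worse at vehicle temperatures, you have two competing explanations.

Statistics on your existing burdens cannot separate them. Both predict a smaller deficit, defined as the parent's mean log10 burden minus the mutant's. Instead, warm treated mice until their core temperatures track the controls, and recalculate it. Rescue that vanishes suggests temperature, and rescue that survives suggests immunity or some other drug effect. A verified, targeted immune depletion that leaves temperature alone also works.

The evidence for cooling as a cause of rescue is sparse and inferred, so your immune explanation may still be partly or wholly right.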